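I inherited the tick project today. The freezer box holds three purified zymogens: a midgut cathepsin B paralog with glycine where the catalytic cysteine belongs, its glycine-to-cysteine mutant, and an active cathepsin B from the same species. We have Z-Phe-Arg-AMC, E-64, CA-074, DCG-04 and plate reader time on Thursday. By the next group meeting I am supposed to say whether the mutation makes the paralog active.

I should activate briefly, assay at once, and judge the mutant against its glycine parent. Demanding that E-64 abolish the signal could make me discard a real rescue, because fixing one residue leaves the rest of a diverged binding cleft unchanged. The enzyme might also miss DCG-04 labeling or consume itself while I set up.

First I'll align the sequences. Loss of Glu245 would make Z-Arg-Arg-AMC a poor test, and changes at His110, His111 or Asp224 could weaken CA-074 binding and exopeptidase activity.

Mutant and parent get identical handling. Beside them I need substrate blanks, unprocessed zymogen, a pepsin-only mock and the active relative.

Timing is where I could lose everything, so the plate must be ready beforehand. I'll use immobilized pepsin at pH 4 and room temperature, pulling samples at 1, 2, 5, 10, 20 and 30 minutes to find the peak. Each gets 10 µM pepstatin A, a spin to remove beads, and an immediate read.

My starting wells will hold 200 µL of citrate-phosphate buffer with about 70 nM enzyme, 25 µM Z-Phe-Arg-AMC and 2 mM DTT. I'll record thirty minutes at room temperature, fit initial slopes, and scan pH in case the optimum differs from the relative's.

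Then I'll titrate both inhibitors from 0.01 to 100 µM with fifteen minutes of preincubation. Residual activity is (inhibited slope − blank)/(vehicle slope − blank). The vehicle must wait equally long, or decay will look like inhibition.

I'll say yes if cleavage repeats, grows with processing and concentration, and is absent from parent and mock. Protein digests containing pepstatin will confirm it, and a gel must show surviving, processed parent. A similarly active parent would suggest contamination.

There is little precedent here, and my mutant may prove fully sensitive. If it resists, my call stands, and I'll check an independent preparation for a batch contaminant.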